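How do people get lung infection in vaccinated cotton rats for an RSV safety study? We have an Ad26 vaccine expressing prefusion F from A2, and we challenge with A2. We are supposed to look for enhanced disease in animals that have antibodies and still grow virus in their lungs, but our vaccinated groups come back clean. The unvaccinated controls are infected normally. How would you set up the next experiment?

Most people cut the vaccine dose and go from 10⁵ to 10⁶ pfu. Expect almost no usable animals that way. Nearly every rat that seroconverts is protected against the matched strain, and the extra inoculum tends to worsen alveolitis even in controls.

You need borderline immunity and the other subgroup together. Give 2×10⁵ to 6×10⁵ vaccine particles, leaning low. Wait seven weeks, challenge with 10⁵ pfu of RSV B Wash 18537, and take lungs on day five. Swapping strains at 10⁶ particles or above will mostly give you clean lungs again.

The evidence covers only one vaccine and B strain, so pilot two- to threefold dilutions, aiming for roughly 75% seropositive by either binding or neutralization. Divide your target count by the fraction both seropositive and infected, then add a margin.

Analyze those animals apart from protected responders and infected nonresponders. Compare each set with mock, prior-infection, and formalin-inactivated vaccine controls, after confirming that the last shows significantly more alveolitis. Keep some fully protective doses, and remember that rats cannot establish infant safety.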